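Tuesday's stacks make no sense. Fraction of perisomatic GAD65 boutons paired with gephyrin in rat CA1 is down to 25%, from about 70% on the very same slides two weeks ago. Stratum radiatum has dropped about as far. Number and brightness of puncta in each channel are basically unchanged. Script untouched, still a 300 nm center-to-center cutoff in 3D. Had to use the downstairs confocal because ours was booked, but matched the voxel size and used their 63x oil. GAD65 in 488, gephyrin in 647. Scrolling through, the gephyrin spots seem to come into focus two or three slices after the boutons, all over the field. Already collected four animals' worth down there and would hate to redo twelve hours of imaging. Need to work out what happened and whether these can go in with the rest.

This looks like axial chromatic offset on the downstairs confocal, and your stacks are very likely salvageable. At typical z steps, two or three slices is 0.3 to 0.9 µm, enough to push real pairs past a 300 nm cutoff in every layer while leaving counts and brightness alone. The objective's color correction or the alignment of the two light paths could cause it, and the fix is the same.

- Test it today by shifting the gephyrin channel back two slices, then three, in copies of a few stacks. If pairing climbs toward 70% in both layers, you have your answer.
- Measure the offset independently with 100 or 200 nm multicolor beads, such as TetraSpeck, in your mounting medium under the same type of coverslip. Use Tuesday's objective, zoom and light path, and go soon, before anyone realigns it. Take the median x, y and z displacement from 20 or more beads, checking the corners too.
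- Apply that correction to the gephyrin coordinates before pairing, which allows fractions of a slice without interpolation. Exclude the stack ends where the channels no longer overlap. Don't tune each stack for maximum pairing, since that biases your outcome.
- Measure beads on your own confocal too, and correct both datasets by the same procedure.
- Validate on the slides imaged on both systems. Pairing should agree within your usual repeat variability, and z displacements should center on zero with similar spread. Rotate one channel 90 degrees to check that chance pairing is comparable.

If those checks pass, pool the four animals, report the correction, and include microscope as a batch factor. If all four belong to one group, also image a few fields from each on your own scope to rule out a confound.

If a residual offset grows with depth, calibrate it in tissue using one primary labeled with both 488 and 647 secondaries. I'd only reimage everything if the two systems still disagree after that.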